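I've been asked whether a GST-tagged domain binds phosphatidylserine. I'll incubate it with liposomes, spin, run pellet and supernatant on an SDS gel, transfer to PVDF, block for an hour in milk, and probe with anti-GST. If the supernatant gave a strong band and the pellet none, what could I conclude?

Coating a membrane before probing it gives me pause, since anything buried under the coat would seem absent. In lipid overlays, early blocking can wipe out binding, probably by covering tiny head groups, which is why protein and blocker should go on together there.

But that requires the protein to find its lipid on an already blocked surface. Mine meets the liposomes in a tube, before any milk appears. The membrane is just a western blot, where blocking first is sound.

Provided that the liposomes pellet, I could conclude that the domain shows no detectable binding under these conditions. I'll block for the usual hour, then add antibody and compare the lanes.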